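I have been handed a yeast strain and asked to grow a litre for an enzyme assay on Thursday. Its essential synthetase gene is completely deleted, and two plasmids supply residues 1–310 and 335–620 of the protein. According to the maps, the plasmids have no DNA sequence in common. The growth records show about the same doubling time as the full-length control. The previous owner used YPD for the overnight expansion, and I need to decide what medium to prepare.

The fragments have a gap between them, and the plasmids share no sequence. I would worry if the halves overlapped, because recombination could rebuild the gene and faster-growing revertants could spread in rich medium. That would call for selecting both markers at every stage. Here there is no shared stretch to recombine through, and neither plasmid encodes the missing residues. Survival should therefore keep both halves present. I will prepare YPD as usual, grow the control alongside, and harvest both in logarithmic phase for Thursday's assay.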